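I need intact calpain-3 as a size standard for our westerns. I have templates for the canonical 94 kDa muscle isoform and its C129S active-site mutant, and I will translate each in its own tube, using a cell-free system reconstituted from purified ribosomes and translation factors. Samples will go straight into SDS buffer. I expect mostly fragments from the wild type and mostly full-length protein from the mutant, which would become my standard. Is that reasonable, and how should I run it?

The bands on a protease blot come from synthesis of the full-length chain followed by cutting, either by the protease itself or by other enzymes around it. An active-site mutation stops only the first kind of cutting. In cells, particularly with a splice variant whose autolysis is untested, the mutant can therefore be about as fragmented as the wild type.

Your reaction is assembled from purified components, so it has essentially no other proteases to cut the mutant. You are also using the muscle isoform, whose rapid autolysis is well established. Your prediction is the right one, and you can go ahead as planned.

1. Set up wild-type, mutant and no-template reactions from one master mix, with equal amounts of the two templates.
2. Incubate them together for the time the supplier recommends. Use fresh tips so that no active enzyme reaches the mutant tube.
3. Stop equal volumes in SDS sample buffer and heat them immediately.
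4. Run the samples beside a molecular weight ladder, transfer, and probe with an antibody that recognizes both full-length calpain-3 and its large fragments.
5. Take an unsaturated exposure and disregard bands that also appear without template.
6. Confirm that the mutant gives a dominant band at 94 kDa. Expect the wild type to give a weaker band there, along with fragments at roughly 55 to 60 kDa.
7. Run a short dilution series of the mutant to find a loading that gives a sharp band, then freeze the denatured material in single-use aliquots.

Cell-free translation can leave some incomplete chains, so a few faint smaller bands in the mutant lane are no cause for concern. You can read fragments that appear only in the wild type as products of autolysis and use the mutant as your full-length standard.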